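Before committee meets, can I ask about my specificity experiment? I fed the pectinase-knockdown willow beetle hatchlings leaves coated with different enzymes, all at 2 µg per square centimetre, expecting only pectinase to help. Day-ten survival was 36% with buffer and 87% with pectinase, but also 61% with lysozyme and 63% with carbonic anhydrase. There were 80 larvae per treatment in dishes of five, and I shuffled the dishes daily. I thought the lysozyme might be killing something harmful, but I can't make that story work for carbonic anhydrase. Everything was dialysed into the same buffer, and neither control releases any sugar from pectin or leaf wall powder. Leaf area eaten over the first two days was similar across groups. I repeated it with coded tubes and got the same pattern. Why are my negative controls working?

Most likely they're working as food. Hatchlings that digest pectin poorly struggle to reach the protein inside leaf cells, while protein on the surface is freely available. Even a dose that is tiny beside total leaf protein can therefore partly rescue survival, which fits two unrelated proteins helping equally. Less likely, added protein could bind willow tannins or other phenolics that weakened larvae tolerate badly.

To check the mechanism, compare buffer, BSA, inactivated pectinase and a BSA-matched amino acid mixture at equal mass, plus PEG to bind tannins, keeping active pectinase as the reference. Expect BSA and inactivated pectinase to land near your other protein controls, and size the groups for that gap. Rescue by amino acids points to nutrition, while rescue by PEG and proteins alone points to tannins.

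Tell the committee that pectinase beats the protein controls by about 25 percentage points, on top of an apparently general protein benefit. Analyse by dish, and make inactivated pectinase your main control.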